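"The lymph node glows, so the cancer has spread." That's an easy mistake with a fluorescent tumour in a mouse with working immunity. Resident cells in the node collect the tumour's fluorescent protein, and can light up without any metastasis.

"The neuron is bright, so its surface is crowded with receptors." That's risky too. In worms, a label that binds outside rides inward with the receptor, and the internal store probably provides much of the light. Both labels outlast the circumstances that gave them meaning.

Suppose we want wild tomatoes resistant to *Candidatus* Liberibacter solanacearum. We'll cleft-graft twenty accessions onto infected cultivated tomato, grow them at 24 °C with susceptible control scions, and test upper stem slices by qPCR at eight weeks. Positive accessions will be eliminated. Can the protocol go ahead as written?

Once again, material has time to move from a rich source into the place we measure, where accumulation can resemble residence. For tumour or cell surface, read rootstock. For node or cell interior, read scion stem. Bacterial DNA is the label, and it could condemn a resistant accession.

We can only suspect that in tomato. In citrus on Liberibacter-infected rootstocks, however, even shoot tips occasionally match susceptible controls, probably through import, with leaves negative and budwood transmitting nothing.

Strike out elimination by stem Ct, then. Test leaves repeatedly, graft shoot tips onto healthy susceptible tomato, and finally cut back to force new leaves for testing. Start from the citrus figures, 5 cm above the union and 30 days, leaving a bud and adjusting until controls come up positive. Eliminate only for reproducible infection of leaves or regrowth, or transmission comparable to controls.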